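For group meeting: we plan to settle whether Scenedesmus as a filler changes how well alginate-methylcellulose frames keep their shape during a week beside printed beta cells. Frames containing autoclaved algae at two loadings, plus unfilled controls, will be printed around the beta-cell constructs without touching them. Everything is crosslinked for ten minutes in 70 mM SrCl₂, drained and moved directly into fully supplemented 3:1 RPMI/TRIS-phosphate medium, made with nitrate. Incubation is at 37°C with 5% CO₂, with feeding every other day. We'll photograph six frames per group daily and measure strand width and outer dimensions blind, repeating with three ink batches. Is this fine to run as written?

I would expect strontium-crosslinked alginate to hold its shape for a week, with some swelling as methylcellulose leaches out, and any sizeable filler effect to show against the unfilled frames. What would have to happen for that comparison to fail?

The medium is my first candidate. RPMI is rich in phosphate and low in calcium, so it can draw crosslinking ions out of alginate, and each feed renews that sink. However, strontium binds alginate more strongly than calcium does, and ten minutes at 70 mM is a reasonable treatment for printed strands. All groups share the medium, so if filled frames loosen faster in it, that is part of the effect being measured.

Draining without rinsing also carries over some strontium, which could precipitate with phosphate or carbonate. That would matter for a turbidity or fluorescence readout. Here I only need to locate strand edges and outer boundaries, which a light haze is unlikely to hide, and feeding will remove the excess dissolved strontium.

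Then I wonder about the algae. Living Scenedesmus might suffer at 37°C, multiply or make oxygen bubbles, but autoclaved cells do none of these things. They cannot shift the pH through nitrogen uptake either, and using nitrate avoids loading the beta cells with ammonium. Their debris could alter ink flow and initial strand width, but the daily photographs let me separate starting differences from later drift. Since the frames don't touch the beta-cell constructs, those cannot brace them, and any influence through the medium belongs to the intended conditions.

Finally, two loadings, blind measurement and three independent ink batches should distinguish a consistent, practically relevant change from a mixing accident. None of the failure routes looks strong enough to undermine this measurement, and I am fairly confident it will answer the question about algae as a filler. Yes, run it as written.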